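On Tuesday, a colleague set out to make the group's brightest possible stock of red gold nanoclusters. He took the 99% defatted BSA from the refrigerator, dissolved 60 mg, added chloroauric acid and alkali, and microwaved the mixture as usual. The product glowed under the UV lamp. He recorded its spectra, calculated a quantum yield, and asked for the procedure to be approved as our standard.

He got the most important choice right by using high-purity protein. However, defatted albumin gives slightly dimmer clusters, because bound fatty acids assist emission. Equally pure BSA that has not been defatted is the better default.

For the best yield from his present bottle, he should repeat the synthesis and immediately add six equivalents of palmitic acid, about 93 µL at 15 mg/mL in ethanol. The likely gain is near one quarter. Since support across suppliers is lacking, approval should follow a check against an equally aged control given only ethanol.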